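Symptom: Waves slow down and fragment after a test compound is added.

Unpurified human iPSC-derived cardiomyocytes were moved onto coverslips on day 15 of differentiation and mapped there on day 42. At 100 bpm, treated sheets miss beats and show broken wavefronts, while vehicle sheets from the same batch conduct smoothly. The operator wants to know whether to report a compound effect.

Likely cause: The compound is impairing conduction. Similar maps can arise when unpurified cultures are dissociated after about day 20, because older cardiomyocytes tend to reconnect poorly. These cells, however, were replated on day 15 and then spent 27 days on their final surface, well beyond the 10 needed for recovery. Being 42 days old at recording does not create that problem.

Action: Proceed with the usual comparison of conduction velocity and capture against vehicle. Confirm the result across concentrations and independent differentiations, and report it as a compound effect.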